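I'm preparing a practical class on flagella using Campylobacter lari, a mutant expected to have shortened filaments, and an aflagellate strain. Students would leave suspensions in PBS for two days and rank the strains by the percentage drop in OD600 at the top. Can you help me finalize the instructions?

Rehearse first, because your intermediate strain could look normal. The partly impaired C. jejuni cjridA mutant reproducibly settles less at 24 hours in Mueller-Hinton broth with 0.002% Tween-20, whereas casual observation suggests that PBS, plain broth or waiting two days conceals this. That recipe is your starting point, but it isn't validated for C. lari. Try all three strains in all three liquids, reading separate undisturbed tubes at 2, 6, 24 and 48 hours. Keep a plain liquid if it works, confirm a detergent-only gap by complementation, and otherwise teach with motility and microscopy.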